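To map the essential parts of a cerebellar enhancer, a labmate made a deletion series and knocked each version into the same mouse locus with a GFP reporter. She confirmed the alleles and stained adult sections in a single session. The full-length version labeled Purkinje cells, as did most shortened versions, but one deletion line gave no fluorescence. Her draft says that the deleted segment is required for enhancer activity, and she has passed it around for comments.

The claim needs evidence that this particular line retains normal Purkinje cells. Their loss or a change in their identity could remove the fluorescence even if the shortened enhancer works. Correct targeting and expression in the other lines leave that possibility open.

She should stain for calbindin and GFP together, using distinct fluorophores and age-matched full-length animals as controls. In equivalent lobules, she should find the Purkinje layer anatomically, image through each section and score both signals.

If calbindin-positive cells are normal in number and brightness but lack GFP, she can report no detectable adult activity, which supports her interpretation. If calbindin is also missing, she must call the deletion inconclusive and withdraw the claim for now. Either statement should include animal counts.

Calbindin elsewhere in the same brain, such as the hippocampus, would argue against a failed stain, while no signal anywhere would require restaining. A real absence deserves a second Purkinje marker, a nuclear stain and an independently derived line, because it does not itself show that the neurons died or that her construct was the cause.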